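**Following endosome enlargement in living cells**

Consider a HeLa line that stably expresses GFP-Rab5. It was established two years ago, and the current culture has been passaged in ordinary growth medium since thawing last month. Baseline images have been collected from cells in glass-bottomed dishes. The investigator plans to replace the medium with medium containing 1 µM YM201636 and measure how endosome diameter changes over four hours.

A single medium change is appropriate here. Extra preparation is needed when cells have recently received plasmid or siRNA with a transfection reagent, because leftover reagent can precipitate YM201636 and reduce the dissolved dose. Such cultures should be washed at least three times with complete medium before treatment. These cells, however, express their marker stably and have had no recent contact with a reagent, so there is no residue to remove.

Proceed as planned. Dilute the inhibitor to 1 µM in warm complete medium, and prepare a vehicle control containing the same amount of solvent. Aspirate each dish, add the appropriate medium promptly, and count time from that moment. Maintain normal temperature and pH on the microscope, and use the same acquisition settings as for the baseline images.

Early changes should be modest, as this concentration produces only a few small vacuoles in HeLa cells by 45 minutes. Measure diameters at fixed intervals, express them relative to each dish's baseline, and compare drug with vehicle across independent experiments.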